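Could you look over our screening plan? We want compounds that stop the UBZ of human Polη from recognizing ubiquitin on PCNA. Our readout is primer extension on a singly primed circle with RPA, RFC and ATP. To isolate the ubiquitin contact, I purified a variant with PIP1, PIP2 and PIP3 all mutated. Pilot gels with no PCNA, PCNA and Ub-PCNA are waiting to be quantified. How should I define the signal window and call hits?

Change the screening enzyme first. The UBZ only stimulates Polη that retains at least one PIP box, so your variant offers no stimulation to block. Expect both of its clamp lanes to be weaker than its no-PCNA lane, probably because the loaded ring makes the primer terminus less accessible. That would be no reason to repurify. A compound that stopped RFC loading could even raise its signal.

1. Quantify the pilot as the fraction of primers passing a fixed length, divided by the no-PCNA value. Keep the variant as a control if basal activity is normal and both ratios are under one.
2. Screen with wild type, or with protein retaining PIP1 or PIP3 plus the UBZ. The latter responds marginally to PCNA and clearly to Ub-PCNA.
3. Define the window as extension with Ub-PCNA minus extension with PCNA. Confirm that a UBZ mutant loses this gain.
4. Call hits that shrink the window while sparing basal and PCNA-stimulated synthesis.

These patterns rest on limited gel evidence, so establish your cutoff with replicate controls.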